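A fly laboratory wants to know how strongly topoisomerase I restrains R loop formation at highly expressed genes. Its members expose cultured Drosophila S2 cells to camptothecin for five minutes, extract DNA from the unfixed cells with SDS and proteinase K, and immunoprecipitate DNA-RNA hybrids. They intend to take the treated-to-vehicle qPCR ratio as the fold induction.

Immunoprecipitation counts only hybrids that survive extraction. Hence:

Observed ratio = true ratio × (treated survival / vehicle survival).

SDS denatures drug-trapped topoisomerase, leaving permanent nicks that probably let neighboring hybrids unwind. Vehicle DNA has few such nicks, so the survival term falls below one, concealing induction. Bringing it toward one requires resealing before lysis. Therefore, wash every sample, incubate in drug-free medium for 15 minutes at growth temperature, and only then add SDS. This timing comes from limited human-cell evidence, so check that recovery gives larger gains than immediate lysis in S2 cells.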